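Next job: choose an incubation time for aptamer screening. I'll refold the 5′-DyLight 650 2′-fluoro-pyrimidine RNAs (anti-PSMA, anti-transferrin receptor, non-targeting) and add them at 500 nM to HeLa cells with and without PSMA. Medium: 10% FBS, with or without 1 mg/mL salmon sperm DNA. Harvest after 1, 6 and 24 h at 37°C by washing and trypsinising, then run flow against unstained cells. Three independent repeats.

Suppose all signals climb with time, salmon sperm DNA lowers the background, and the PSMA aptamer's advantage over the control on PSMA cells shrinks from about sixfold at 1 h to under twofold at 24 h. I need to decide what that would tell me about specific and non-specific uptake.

I first ask what the cytometer sees. Washing and trypsinising should remove much of the surface-bound RNA, so I am mostly measuring accumulated internal dye. Receptor-mediated uptake is fast but limited by receptor number and recycling. At 500 nM, fluid-phase uptake and nonspecific adsorption can keep adding signal for many hours. Suppression by salmon sperm DNA fits a background that comes partly from general nucleic acid binding sites.

Could serum nucleases be creating the pattern? The purines are unprotected, so some degradation by 24 hours is plausible. However, 2′-fluoro pyrimidines block the main route of serum RNase attack, and the serum is only 10%. Even losing half the aptamer would leave 250 nM, probably enough to occupy most receptors. Fragments may contribute to the late background, but they would not explain the early sixfold discrimination, and their contribution would also favour a short incubation.

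I also wouldn't read the falling ratio as proof that specific uptake has stopped. With illustrative numbers, signals of 60 and 10 give sixfold, while 250 and 150 give under twofold even though the specific difference has doubled. I would subtract autofluorescence and examine the difference alongside the ratio. The PSMA-negative cells show whether that excess depends on PSMA, while the transferrin receptor aptamer should exceed the control in both lines.

My reading is that specific uptake dominates early, while nonspecific uptake builds with time and increasingly obscures it. A bright signal at 24 hours is therefore poor evidence of targeting. I would screen at 1 hour with 1 mg/mL salmon sperm DNA, counting as hits those aptamers that beat the non-targeting RNA in a receptor-dependent way.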